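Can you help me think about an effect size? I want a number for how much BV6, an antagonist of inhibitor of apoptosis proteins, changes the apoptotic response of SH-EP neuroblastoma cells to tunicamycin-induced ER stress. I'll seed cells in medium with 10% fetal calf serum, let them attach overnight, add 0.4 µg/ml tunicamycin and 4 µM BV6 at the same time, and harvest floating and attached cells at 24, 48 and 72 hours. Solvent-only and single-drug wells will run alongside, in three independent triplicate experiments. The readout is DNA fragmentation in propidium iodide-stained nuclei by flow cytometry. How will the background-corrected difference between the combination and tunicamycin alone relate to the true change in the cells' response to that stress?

Let's start with what the cytometer sees. Apoptotic nucleases cut DNA, small fragments leak out, and the nucleus falls below the G1 peak. We are collecting floating and attached cells, so detachment won't hide that signal. If BV6 did nothing to the stress response, we would see the tunicamycin value plus whatever BV6 kills independently, which our single-drug wells measure.

Could we shift that fraction without shifting apoptosis? One nucleus can break into several events, and cells dying from G2 can remain above the gate. With small debris excluded, these errors should mostly alter the scale modestly. To invent a substantial difference, BV6 would have to change greatly how dying cells fragment. A switch to necroptosis could do that, but it requires RIPK3, which neuroblastoma lines often lack, and is favoured by caspase inhibition, which we aren't applying.

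We might also wonder whether BV6, added simultaneously, keeps tunicamycin out. We have roughly 0.5 µM tunicamycin against 4 µM BV6, so sequestration would require binding at low micromolar affinity or better in serum-containing medium. Alternatively, BV6 would have to block its transporter for much of a three-day exposure. Nothing about an IAP-binding peptide mimetic gives us a particular reason to expect either, and a brief delay in entry would matter little.

So we should expect the corrected difference to track the true change in direction and approximate size, expressed as percentage points of DNA fragmentation at each time. We take the combination minus BV6 alone, then subtract tunicamycin alone minus solvent. If background death is appreciable, we first divide each difference by the unfragmented fraction in its own control. A negative value means protection and a positive one means sensitisation, while the three time points show whether the change persists through 72 hours.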